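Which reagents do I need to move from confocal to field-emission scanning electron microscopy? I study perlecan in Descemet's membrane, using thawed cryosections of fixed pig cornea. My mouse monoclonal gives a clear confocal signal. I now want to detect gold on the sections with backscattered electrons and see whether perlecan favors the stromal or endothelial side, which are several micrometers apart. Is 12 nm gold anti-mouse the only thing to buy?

Buy unconjugated goat anti-mouse IgG and 12 nm gold anti-goat IgG as your main detection pair. Descemet's membrane is tightly packed matrix, and a gold secondary can miss most of the primary that a fluorescent secondary finds. Restricted entry of the conjugate is the likely reason, and no detector can recover gold that never bound.

Block with 2% IgG-free BSA in PBS, leaving out goat serum because the conjugate would recognize it. Apply your monoclonal overnight at 4°C. Follow with the unconjugated antibody as a bridge, starting with two to three hours at your confocal secondary's concentration. Finish with gold anti-goat at about 1:15 for two hours. Wash after every layer, and fix in 2% glutaraldehyde at the end.

The bridge may give the gold more targets within reach. It adds up to about 10–15 nm of displacement, which is negligible for your question. Evidence across tissues is thin, so use gold anti-mouse on a neighboring section to judge the gain, and include no-primary and no-bridge controls.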